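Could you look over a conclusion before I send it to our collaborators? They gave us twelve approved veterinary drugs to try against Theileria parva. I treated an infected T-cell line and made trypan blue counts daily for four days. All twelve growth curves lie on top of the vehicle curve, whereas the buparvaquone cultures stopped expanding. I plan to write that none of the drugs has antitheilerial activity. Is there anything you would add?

Please change that sentence to "no effect on host growth; antiparasitic activity not determined." Infected T cells can multiply normally for days even when a drug has lowered their parasite burden about as much as buparvaquone would. Your curves cannot distinguish that outcome from true inactivity. Nobody knows how often it happens, as the evidence is narrow, but you can check all twelve directly.

1. Treat for 48 hours at 10 µM, including vehicle and buparvaquone at 50 ng/mL.
2. Stain with DAPI and an antibody to H3K18me1, which marks parasite nuclei.
3. Record host numbers and parasite nuclei in each of at least 50 cells per condition, in three experiments.
4. Compute 1 − (treated nuclei per cell / vehicle nuclei per cell), and plot it against relative host count.
5. Accept reductions exceeding three standard deviations of the vehicle controls, without requiring slower growth.

Retest any hit at lower doses and in another infected line, checking by DAPI that the parasite itself has diminished. Only drugs that leave parasite counts unchanged should be reported as inactive at this exposure.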